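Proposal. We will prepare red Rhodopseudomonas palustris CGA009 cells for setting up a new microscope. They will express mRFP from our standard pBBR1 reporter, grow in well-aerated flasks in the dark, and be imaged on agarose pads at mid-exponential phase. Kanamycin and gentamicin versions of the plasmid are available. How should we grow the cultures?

Review. The obvious concern is that mRFP needs oxygen to mature, but aerated flasks supply it.

I also noticed that a costly addition must last through growth. Less burdened cells can take over, much as unedited mammalian cells probably outgrow edited neighbours that absorbed more of a toxic delivery reagent. That requires selection to let them through. In CGA009, kanamycin apparently does so when pBBR1 carries lacZ or the origin is RSF1010, leaving less than one plasmid per chromosome and a misleadingly weak signal. This makes gentamicin the default for new constructs.

Yours, however, is pBBR1 with mRFP, grown aerobically. For that exact combination, kanamycin matches gentamicin in both signal and copy number. Use the customary kanamycin version at 300 µg/mL and image as planned.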